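Glance at a voltage-dye map of a mouse heart paced from the left, and you might diagnose slow conduction in the right ventricle. Yet that wall is thin, and light from the septum beneath probably adds a second rise to the signal, making activation look late.

Cell biologists can be similarly misled when they permeabilize cells, spin at moderate speed, and call the supernatant cytosol. Small vesicles stay suspended, and their cargo is scored as free protein. Each measurement is named for one compartment while apparently drawing on two.

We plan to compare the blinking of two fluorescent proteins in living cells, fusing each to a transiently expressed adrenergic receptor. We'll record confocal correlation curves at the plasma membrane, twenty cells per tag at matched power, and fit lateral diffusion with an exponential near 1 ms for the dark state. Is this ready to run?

Here too a thin layer is viewed with a deep probe, so events behind it can pass as its own. The 2 µm focus reaches into cytoplasm, as the heart optics probably reach the septum. There, receptor on internal membranes goes unrecognized, like the vesicle cargo. Its diffusion produces a millisecond decay even without free fluorophore. We would overestimate dark fractions, and might reject a tag merely because more of that fusion stays inside.

The plan needs a pilot. For each tag, double the pinhole diameter on a few cells, which should lengthen a diffusion time and scarcely affect blinking. If the fast decay shifts, fit the sum of slow 2D and fast 3D diffusion, times a photophysics factor started at 5–10 µs, and leave the 3D amplitude out of your comparison of dark states.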